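A Drosophila line can have fertile males, meaning that they sire some progeny, while most of its spermatid cysts individualize defectively. Light microscopy often reveals the defect, but not always. Fertility, coordinated investment cones and large cystic bulges can all be present in a line where electron microscopy shows only about half the cysts to be normal, with others not individualized at all. This combination is known from a single mutant, so how often it occurs is unknown. Even together, though, these three signs do not prove that individualization is normal.

**Why the signs mislead**

Normal and failed cysts can share a testis, so a possible explanation for the fertility is that the normal ones supply enough sperm. Why the cones can look normal is unknown.

**What to do**

1. Screen by light microscopy, using phalloidin for cones and active DRICE staining for bulges. If that staining is absent, bulges can still be present, so outline them with the axonemal antibody AXO49. Scattered cones and small or missing bulges and waste bags point to a defect. A pass leaves the question open.
2. Before calling a line normal, examine it by electron microscopy alongside a matched control. Males aged two to four days and raised at 25°C work. Take at least two to three testes per genotype, which is a workable sample for finding large defects.
3. Select mature cysts by their central position in the testis and their differentiated mitochondrial derivatives, because immature spermatids normally share cytoplasm. These criteria also admit cysts that are still individualizing, so a delayed cyst, or one sectioned ahead of its cones, can be mistaken for a failure. Score the control in the same way.
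4. Score membrane enclosure. Each of the 64 spermatids should have its own membrane.
5. Score cytoplasm removal separately, because enclosed spermatids sometimes retain large fingers of cytoplasm.

**Limits**

Fertility despite many defective cysts occurs in several lines with disrupted caspase pathways. It isn't established for unrelated mutants or older males, so check those too. Don't count on sperm or progeny numbers as a substitute for electron microscopy.

**The decision**

If failed enclosure or retained cytoplasm clearly exceeds the control level, report a defect regardless of fertility. If neither does, give the counts and report that no large defect was detected. Excluding a small one takes more males. Without electron microscopy, say only that the males are fertile and their cones look normal.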